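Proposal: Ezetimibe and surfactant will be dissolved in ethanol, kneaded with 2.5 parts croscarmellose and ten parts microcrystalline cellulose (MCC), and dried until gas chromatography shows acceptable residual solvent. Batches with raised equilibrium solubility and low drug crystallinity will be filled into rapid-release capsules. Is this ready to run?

Review: Leftover ethanol would be the common objection, but your chromatography covers it. However, the bulking powder shares the drying step, and neither acceptance test measures a rate. Solids dried together can form structures that change how quickly a drug gets out, whatever its solubility or crystal state.

Here, ezetimibe dried with MCC could pass both tests yet release more slowly than a dry blend, and you would fill capsules with it. Reports from different labs conflict, and some formulations get faster, so the direction needs testing.

Please make the starting route one in which the solution is kneaded with croscarmellose alone. Dry at 40 °C for a day, sieve to 0.3–0.85 mm, and blend in the MCC afterwards. For ezetimibe this can give about twice the early release, where extra surfactant may give nothing. Then add a ten-minute dissolution comparison with a dry blend and with your original route at identical composition and sieve fraction, and choose the capsule fill from that.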